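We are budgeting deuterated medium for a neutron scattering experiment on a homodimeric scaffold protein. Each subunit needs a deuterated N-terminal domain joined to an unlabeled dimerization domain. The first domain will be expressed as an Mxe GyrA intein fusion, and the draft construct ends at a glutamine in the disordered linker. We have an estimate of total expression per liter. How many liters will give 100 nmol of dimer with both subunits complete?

The volume follows from tracing a fragment from synthesis to product.

1. Let E be the nanomoles of fusion made per liter.

2. The intein converts the junction's peptide bond into a thioester, which water can attack during growth. The released fragment cannot ligate. Call the surviving fraction S.

3. Each hydrolysis leaves one free intein. Staining scales roughly with mass, so divide each band's intensity on a thiol-free gel by its molecular mass. With corrected values F for fusion and I for intein, S = F/(F + I).

4. MESNA converts a fraction T of the survivors, giving E × S × T nanomoles of thioester per liter.

5. With equimolar partners, a fraction L ligates. Both subunits must react, so complete dimer per liter is about E × S × T × L²/2. If half the subunits ligate, only a quarter of the dimers are complete.

6. The required volume is therefore 200/(E × S × T × L²) liters, before purification losses.

Cleavage tables recommend Gln, Lys and Arg for their high T. However, a junction that reacts readily with thiol can also react with water, and at 25–37 °C, S can approach one half. That nearly doubles the medium needed. A Gln thioester may also ligate poorly, although evidence for this is thin. Cooling to 18 °C raises S but lowers E.

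Glycine ranks badly in the tables, yet tends to keep S around 0.9 or above while giving good recovery with ample thiol. Redesign the fragment to end at a linker Gly, and keep a second junction in reserve.

This preference has not held in every laboratory, so measure before budgeting. Express unlabeled for six hours at 25 °C, bind to chitin without thiols, and cleave for at least 12 hours at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Recovered thioester estimates E × S × T, and a ligation near 1 mM gives L. Recheck expression in a small deuterated culture.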